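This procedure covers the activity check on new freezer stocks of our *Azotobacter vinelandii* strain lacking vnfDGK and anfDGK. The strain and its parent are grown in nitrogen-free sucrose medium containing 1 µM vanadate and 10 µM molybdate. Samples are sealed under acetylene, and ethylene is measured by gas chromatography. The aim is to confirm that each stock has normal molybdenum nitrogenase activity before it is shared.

1. Read the medium label before assigning the activity. When this mutant is thoroughly starved of Mo and given vanadate, it can still produce parent-level ethylene and some ethane, plausibly because its NifDK takes up the vanadium cofactor. Our recipe supplies 10 µM molybdate, so NifDK receives its usual cofactor and the ordinary interpretation holds.
2. Assay three exponentially growing cultures of each strain with the same volumes and shaking, because oxygen supply affects the rate.
3. Add acetylene to 10% of the headspace, and treat a vial of sterile medium identically. This blank reveals any ethylene carried in with the gas.
4. Sample at 10, 20 and 30 minutes, and quantify against ethylene standards. Several time points let you confirm that production is linear.
5. Convert the slope to nmol per minute and divide by culture volume and OD600, so that differences in cell density do not distort the comparison.
6. Report the result as molybdenum nitrogenase activity, and release stocks that match the parent within normal replicate scatter. They should match, since ample Mo represses the parent's alternative enzymes.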